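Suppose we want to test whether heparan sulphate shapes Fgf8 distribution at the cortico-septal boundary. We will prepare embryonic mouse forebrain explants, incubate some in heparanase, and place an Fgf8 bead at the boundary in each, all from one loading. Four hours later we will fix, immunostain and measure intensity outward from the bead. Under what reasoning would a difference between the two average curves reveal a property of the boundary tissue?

The telling detail is that the enzyme alters the very tissue in which the bead sits, and so can alter how quickly the bead empties. In heparanase-pretreated forebrain, an Fgf8 bead is about half as bright by four hours. In untreated forebrain it stays as bright as before.

Write the intensity at distance x and time t as I(x, t) = F(x, t; S, T), where S is the source's history up to t and T stands for the tissue's properties. We want the effect of changing T. What we observe is F(x, t; S treated, T treated) − F(x, t; S control, T control). This isolates T only when the two S terms agree. A common loading ensures that at implantation, and masking the bead merely assumes it thereafter. The procedure follows from this.

First, we need a reading of the source. Define E as the mean signal in a thin band at the bead's outer edge, minus background. To make E comparable, stain all sections together and photograph them at one exposure below saturation.

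Second, we need a criterion. When treated and control E differ by more than explants scatter among themselves, the S terms disagree.

Third, we need times at which they agree. Fix separate explants at one, two and four hours, running both conditions in parallel, and evaluate E at each. Expect agreement at the first two.

Fourth, I depends on t even while E agrees. The treated curve lies above control at one hour and beneath it at two, so a lone early sample would mislead.

Finally, at four hours the treated curve is barely detectable, but S and T have both changed, and the early samples cannot apportion the loss. Report that time as depleted, with the two effects inseparable, and test the role of heparan sulphate at the boundary using the curves from times when E matches.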